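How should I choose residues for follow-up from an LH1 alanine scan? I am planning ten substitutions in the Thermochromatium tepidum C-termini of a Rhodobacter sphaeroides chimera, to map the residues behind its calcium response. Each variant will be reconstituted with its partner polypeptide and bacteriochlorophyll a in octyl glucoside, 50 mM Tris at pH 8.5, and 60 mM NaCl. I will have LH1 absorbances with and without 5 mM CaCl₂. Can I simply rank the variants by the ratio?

Take out the 60 mM NaCl before collecting anything to rank. Ionic strength is half the sum of each ion's molarity times its squared charge, which puts your buffer at about 0.074 M. Your parent chimera assembles weakly without calcium near 0.02 M and about three times better with it. By roughly 0.06 M, its calcium-free signal can be gone, probably suppressed by ionic strength itself. You risk dividing by noise and ranking meaningless ratios.

Keep the Tris, which contributes only 0.014 M. Don't substitute phosphate, as it precipitates calcium. For the parent and every variant, prepare a plain sample, one with 5 mM CaCl₂, and one with 15 mM NaCl. Chill to 4 °C, then divide the calcium signal by the NaCl signal, since both samples sit at 0.029 M.

Substitutions might also alter salt tolerance. Check candidates in duplicate with and without 45 mM NaCl, each with and without calcium. A wild-type control cannot do that job.

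List variants lacking a measurable denominator separately, with the ionic strength tested. Follow up first on those that retain calcium-free assembly at low salt but lose the calcium boost.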